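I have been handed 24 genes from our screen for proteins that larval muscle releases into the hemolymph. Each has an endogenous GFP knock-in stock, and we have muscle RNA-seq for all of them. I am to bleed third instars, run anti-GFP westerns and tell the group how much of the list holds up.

What would a perfect list score? Tags get cleaved or hinder secretion, so these blots could miss half or more of real circulating proteins. One bright control won't reveal that. I need at least five established hemolymph proteins, similarly tagged and spanning my candidates' abundance, size and processing, all blotted and scored identically. If k of n appear, counting blanks in n, I'll compare my tally with 24 × k/n, a rough benchmark with so few controls. I can't assume the RNA-seq predicts misses, so even a highly expressed blank stays inconclusive.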